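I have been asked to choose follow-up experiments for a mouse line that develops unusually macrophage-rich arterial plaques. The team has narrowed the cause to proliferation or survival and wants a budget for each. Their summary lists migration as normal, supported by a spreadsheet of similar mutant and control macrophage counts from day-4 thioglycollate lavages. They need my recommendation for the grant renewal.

Migration was dismissed on one late time point, with no measurement of exit. By day 4, the count reflects recruitment and loss together, and poor movers might be slow at both. Evidence for that cancellation is thin, but our budget could be omitting a real candidate.

My first line item is therefore a fresh thioglycollate cohort, with each genotype randomized on day 4 to intraperitoneal PBS or 1.25 µg of LPS already shown to reduce wild-type recovery. We count live lavage macrophages at four hours. I will model log counts by genotype, treatment and interaction. Exponentiating that last term gives the mutant LPS/PBS ratio relative to the control ratio.

The second item, funded unconditionally, is an 18-hour transwell assay on LPS-unexposed macrophages, scoring movement with and without 10 ng/mL MCP-1 separately.

If the ratio's confidence interval sits above 1 and fewer mutant cells cross, migration belongs in the renewal, although its role in plaques will still need testing. I will deprioritize it only if both assays' intervals fall within equivalence limits agreed in advance.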